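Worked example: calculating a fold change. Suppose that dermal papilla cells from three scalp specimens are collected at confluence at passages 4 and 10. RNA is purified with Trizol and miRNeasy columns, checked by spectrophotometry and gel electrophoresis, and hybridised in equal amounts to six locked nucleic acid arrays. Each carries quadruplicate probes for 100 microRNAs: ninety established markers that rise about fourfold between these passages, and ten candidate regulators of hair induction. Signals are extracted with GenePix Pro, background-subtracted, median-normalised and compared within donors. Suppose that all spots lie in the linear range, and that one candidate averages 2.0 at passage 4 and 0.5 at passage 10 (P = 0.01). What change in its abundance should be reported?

Median normalisation divides each signal by the median for its array, which assumes that the typical probe does not change between samples. That is often reasonable on a broad array, but here ninety of the hundred microRNAs rise about fourfold, so the median itself rises roughly fourfold.

The candidate's normalised ratio is 0.5/2.0 = 0.25, an apparent fourfold fall. Restoring the shift in the denominator gives 0.25 × 4 ≈ 1. In other words, a microRNA whose abundance per unit of total RNA stayed constant would produce just this result. The P value offers no protection, because the same distortion occurs in every donor.

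No fourfold decrease should be reported. The data are consistent with little or no change in abundance, and the candidate has fallen only relative to the rising markers. For a firmer figure, inspect the background-subtracted signals before normalisation, since equal RNA amounts were loaded, and measure the candidate by RT-qPCR against reference RNAs verified to be stable across passages.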